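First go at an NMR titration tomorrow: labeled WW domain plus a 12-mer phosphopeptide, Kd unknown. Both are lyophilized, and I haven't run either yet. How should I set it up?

I'd titrate concentrated peptide into 100 μM protein, recording a nitrogen HSQC at each point.

1. Today, dissolve both in the same buffer, such as 20 mM MES, 50 mM NaCl, pH 6.5, with 5 to 10% D2O. Phosphate can compete for binding. Aim for a 5 to 10 mM peptide stock.
2. Match their pH within 0.05 units, because residual TFA in the peptide can cause shifts that mimic binding.
3. Measure concentrations by A280. If the peptide lacks Trp or Tyr, use proton NMR against a standard, since weighing overestimates it.
4. Run the protein alone at 25 °C. Look for dispersed peaks, and include the tryptophan indoles near 10 ppm, which often report binding.
5. Add peptide to 0.25, 0.5, 1, 1.5, 2, 4 and 8 equivalents, continuing until shifts plateau. Track dilution and recheck the final pH.

If peaks move steadily, fit several together with the quadratic binding equation. If they broaden away, continue to saturation or try a warmer temperature. If shifts stop abruptly at one equivalent, or separate bound peaks appear, binding may be too tight to fit, so use ITC or fluorescence for the Kd.

If little moves, go to 20 equivalents before concluding anything, as WW interactions are often weak.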